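A fruit fly can shed a transposon completely, keep every exon and still make no detectable protein from the gene, possibly because of a tiny regulatory deletion elsewhere. Screening by PCR product size calls it normal. Antibody staining and genetic crosses reveal the mutant.

The general point is that a screen built on what most positives look like misses the exceptions, and so seems to confirm its own assumption.

**Exercise**

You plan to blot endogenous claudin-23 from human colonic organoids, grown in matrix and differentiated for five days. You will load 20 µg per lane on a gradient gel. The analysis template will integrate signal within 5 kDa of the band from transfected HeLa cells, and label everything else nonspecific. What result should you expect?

**Solution**

The template makes resemblance to one example a condition of being counted. Such conditions undercount real cases that take another form. Band mass here matches PCR product size in the flies, and a shifted claudin matches the overlooked mutant.

You therefore cannot predict a band inside the window. Claudin-23 runs at about 32 kDa in transfected HeLa cells, but at about 130 kDa in the colonic line T84, probably as an SDS-stable oligomer. If organoids behave similarly, the template will report little or no protein. That is only a suspicion, since many native claudins run as monomers.

The transfected lane does not fix the endogenous position. Nor can antibody signal settle the matter, as the identity of that signal is the question, so borrow the fly workers' genetic test. Image the intact membrane from 15 to 250 kDa. Compare control organoids with a knockout or two independent knockdowns, differentiated equally. A true band should weaken or vanish, while one that persists despite effective depletion is probably nonspecific. Set the template around the bands that respond.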